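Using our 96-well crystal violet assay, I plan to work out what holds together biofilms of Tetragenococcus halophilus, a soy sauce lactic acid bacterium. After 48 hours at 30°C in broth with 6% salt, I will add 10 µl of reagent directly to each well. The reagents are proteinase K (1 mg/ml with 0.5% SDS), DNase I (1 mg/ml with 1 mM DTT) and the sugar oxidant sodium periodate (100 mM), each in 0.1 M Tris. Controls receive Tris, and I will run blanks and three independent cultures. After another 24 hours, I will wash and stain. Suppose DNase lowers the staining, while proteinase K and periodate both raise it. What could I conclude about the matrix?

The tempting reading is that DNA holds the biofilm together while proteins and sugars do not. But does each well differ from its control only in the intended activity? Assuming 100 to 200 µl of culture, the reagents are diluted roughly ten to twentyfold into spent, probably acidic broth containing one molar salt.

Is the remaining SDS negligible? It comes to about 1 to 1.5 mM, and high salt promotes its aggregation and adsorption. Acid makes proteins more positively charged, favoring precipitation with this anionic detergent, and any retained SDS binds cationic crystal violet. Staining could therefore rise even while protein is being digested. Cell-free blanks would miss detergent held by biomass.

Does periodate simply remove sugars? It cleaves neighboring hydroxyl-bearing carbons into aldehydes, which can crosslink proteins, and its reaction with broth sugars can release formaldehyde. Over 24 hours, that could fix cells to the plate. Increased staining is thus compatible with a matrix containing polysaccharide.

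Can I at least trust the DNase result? Salt and acid should slow the enzyme, but which way would that bias the result? An inactive enzyme would leave staining unchanged, so inhibition cannot explain a decrease. With 10 µg per well and a whole day, even slight residual activity could cut long DNA strands enough to weaken a network. The DTT is missing from the control, but at 50 to 100 µM in acidic broth it is a feeble reductant. Digestion of DNA is the simplest explanation.

The increases are harder to read, because absorbance reflects both how much material stays attached and how much dye that material binds. A loosened layer that remains in place might stain more darkly without gaining any cells.

I would conclude, with moderate confidence, that extracellular DNA helps build or hold together this biofilm. The increases would establish neither extra growth nor the absence of protein or polysaccharide. I would run the assay with each control matched to its reagent's complete buffer, and measure attached biomass by microscopy to distinguish better retention from altered dye binding.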